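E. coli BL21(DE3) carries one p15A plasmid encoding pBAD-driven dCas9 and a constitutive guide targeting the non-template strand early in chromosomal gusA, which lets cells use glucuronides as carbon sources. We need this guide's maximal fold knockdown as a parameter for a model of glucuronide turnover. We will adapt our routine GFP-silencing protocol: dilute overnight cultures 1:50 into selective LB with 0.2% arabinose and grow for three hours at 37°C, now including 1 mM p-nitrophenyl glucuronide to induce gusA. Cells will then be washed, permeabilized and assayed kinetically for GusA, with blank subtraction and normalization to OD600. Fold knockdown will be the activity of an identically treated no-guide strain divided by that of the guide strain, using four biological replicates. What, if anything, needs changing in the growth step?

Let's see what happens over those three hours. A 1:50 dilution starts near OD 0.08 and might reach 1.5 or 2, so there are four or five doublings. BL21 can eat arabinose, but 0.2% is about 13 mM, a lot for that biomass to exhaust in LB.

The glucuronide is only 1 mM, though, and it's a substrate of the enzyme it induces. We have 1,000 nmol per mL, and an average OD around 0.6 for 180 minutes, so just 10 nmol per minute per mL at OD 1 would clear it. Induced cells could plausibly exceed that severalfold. Still, the cells can only clear it quickly once they've made plenty of GusA, and that enzyme is stable. I'm assuming they induce well in the first place. Would they, with all that arabinose left over? Unlike your GFP, gusA is there to exploit a backup food, and E. coli often keeps such genes quiet while it has another sugar to eat. If that happens here, the no-guide strain is already partly silenced, and we'd be measuring your guide across a much narrower range than it can cover.

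Nothing in the protocol tells us how strongly arabinose acts on this operon, so we're leaning on experimental results, and only a few of them. As it turns out, 0.2% depresses GusA enough to spoil the comparison, possibly by catabolite repression. It's equally an empirical matter that pBAD on a p15A plasmid can leak enough dCas9, with no induction, to knock gusA down around a hundredfold.

So I'd drop the arabinose and otherwise grow both strains as you planned. On the first day, split the no-guide culture three ways: no additions, glucuronide alone, and glucuronide plus arabinose. That shows you the full induction range, what the sugar does to it, and the baseline a strong guide should approach on leaky dCas9 alone.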